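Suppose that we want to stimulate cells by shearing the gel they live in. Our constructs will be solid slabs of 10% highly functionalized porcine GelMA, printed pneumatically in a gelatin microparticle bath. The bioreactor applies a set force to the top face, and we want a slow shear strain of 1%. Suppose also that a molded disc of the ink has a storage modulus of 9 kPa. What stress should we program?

For a mostly elastic gel, shear stress is approximately the storage modulus times the strain. It is tempting to multiply 9,000 Pa by 0.01 and enter 90 Pa.

But that modulus belongs to a casting. GelMA printed in this kind of bath is more than ten times softer, even when printed solid, and it swells about twice as much. Bath particles may melt out and leave pores, although weaker curing, dilution or poor fusion between filaments could also explain it.

Watch what that does to our experiment. Dividing by 15–20 as a first guess gives 450–600 Pa. By the same linear formula, our 90 Pa would then produce 15–20% strain. We would credit the cells' response to a gentle stimulus that they never received.

So we need the modulus of the prints. First, make about three independent batches and record the extrusion pressure, because prints vary more than castings. Cast some of each batch alongside, with the same thickness, light exposure and rinsing, to see how large our own gap is. Cure a few prints for longer too, and adopt that exposure if it closes much of the gap.

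Second, remove the bath and take 8 mm punches. Measure them between sandpaper-faced parallel plates at 37 °C and 1% strain. A frequency of 0.1 rad/s is workable for slow loading like ours.

Third, repeat the measurement on spare cell-laden prints on the days of stimulation. Cells change the initial stiffness little, but we should not assume that it stays fixed in culture.

Finally, multiply each measured print modulus by 0.01 to get the stress, and multiply that by the slab's measured face area to get the force.

Choose a bioreactor that can deliver about 5 Pa, and set the actual load from the prints' measured modulus.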